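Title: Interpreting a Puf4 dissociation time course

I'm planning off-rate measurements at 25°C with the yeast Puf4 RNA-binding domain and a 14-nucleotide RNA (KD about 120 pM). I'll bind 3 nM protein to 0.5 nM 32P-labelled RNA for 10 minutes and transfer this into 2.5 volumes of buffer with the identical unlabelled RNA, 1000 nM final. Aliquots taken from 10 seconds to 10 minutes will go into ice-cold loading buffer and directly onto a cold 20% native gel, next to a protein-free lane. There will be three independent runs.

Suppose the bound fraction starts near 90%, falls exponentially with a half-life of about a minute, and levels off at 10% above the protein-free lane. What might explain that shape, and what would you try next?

I'll follow the labelled RNA from the binding tube onward. With protein well above the KD, about 95% should bind, so 90% is reasonable. A one-minute half-life gives an off-rate near 0.012 per second and implies an on-rate around 10⁸ per molar per second, making ten minutes ample for binding.

After the 3.5-fold dilution, I have about 0.86 nM protein, 0.14 nM labelled RNA and 1000 nM competitor. Could released label rebind? The protein can occupy less than 0.1% of that RNA pool, and labelled molecules get only their share. A 10% plateau would need the effective chase to be over a hundredfold weaker than intended, which is unlikely with identical RNA. Ten half-lives also leave only about 0.1% of the original fast complexes, so neither explains the remainder.

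Could some label be in a different state? A minority might sit in slowly dissociating complexes with an alternative protein conformation, in aggregates, or in covalent adducts. It might also be a labelled RNA variant that binds more tightly. These would all be absent from the protein-free lane. On the gel, cooling slows exchange and dissociation would lower the shifted signal, so loading is an unlikely source. Material stuck in the wells could still be counted as bound, so I would check where the residual signal lies.

My reading is a main population dissociating at about 0.012 per second, plus a small, protein-dependent fraction that exchanges slowly or not at all, whose identity needs a test. I would fit an exponential with a free offset. Next I would premix labelled RNA and competitor before adding protein, which should give background if the chase works, and extend the ordinary chase to an hour or two. Continued decay would indicate a slower complex. If the plateau persists, I would test its resistance to SDS and heat, then try repurified RNA and freshly spun protein.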